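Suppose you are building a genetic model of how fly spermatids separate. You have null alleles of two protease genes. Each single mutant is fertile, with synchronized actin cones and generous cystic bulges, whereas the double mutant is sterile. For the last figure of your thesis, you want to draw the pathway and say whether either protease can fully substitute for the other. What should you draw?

The usual move is to call both single mutants normal and draw complete redundancy, but neither has been shown to be normal. A male can lose something like half his cysts and still breed from the rest, and his cones may march along beautifully while leaving spermatids joined. We have too few examples to say how common that is, so you must look.

Take several males, two to four days old, from each mutant and a matched control, and put testis cross-sections under the electron microscope. Find the mature cysts, which lie centrally and have differentiated mitochondria with a dense major derivative. Your controls tell you how often unfinished cysts slip through. Now keep two tallies per male, one for cysts with axonemes sharing a membrane and another for cysts with leftover cytoplasm. Decide beforehand how close to controls counts as normal.

If both single mutants pass on both tallies, full substitution becomes defensible. If one partly fails, that gene contributes something its partner cannot replace, even though the sterile double suggests overlap. Check earlier spermatid development before drawing any arrow as direct.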